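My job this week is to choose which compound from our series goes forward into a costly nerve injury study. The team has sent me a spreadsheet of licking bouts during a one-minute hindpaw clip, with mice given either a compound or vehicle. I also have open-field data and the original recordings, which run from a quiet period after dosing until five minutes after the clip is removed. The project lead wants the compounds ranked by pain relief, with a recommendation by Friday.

If I rank by fewest licking bouts, I could promote a compound that worsens pain. A mouse responding intensely may shake its paw so much that it licks less. I need to rescore before ranking.

Working blind, I will mark the onset and offset of all shaking and licking, then total seconds and bouts for baseline, pinch and recovery. Baseline will reveal whether a compound provokes either behavior by itself. My main outcomes, fixed now, are shaking time under the clip, licking under the clip, and licking after release, when vehicle mice should soon stop.

Any compound that increases shaking and prolongs later licking gets flagged as sensitizing. A candidate qualifies only if responding drops without shaking, jumping or escape taking over, and open-field movement is preserved.

I will order the qualifiers by (shaking seconds + licking seconds) / observed seconds during the clip, counting overlap once, lowest first. That index is unvalidated and can conceal a switch, so both components will appear beside it. I will recommend confirming the winner with another sustained stimulus.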